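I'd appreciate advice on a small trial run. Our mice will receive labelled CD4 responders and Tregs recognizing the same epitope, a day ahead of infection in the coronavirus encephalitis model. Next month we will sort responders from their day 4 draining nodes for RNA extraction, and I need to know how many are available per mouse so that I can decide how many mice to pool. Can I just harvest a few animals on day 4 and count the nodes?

The number you need belongs to one tissue on one day, and it is the same tissue and day you will sort from. A single node harvest measures exactly that.

Trouble arises when such a count is used to decide whether antigen-specific Tregs suppress. In this infection they move node counts above or below control depending on the day, while keeping spleen and brain counts down, so that question takes several sites and consecutive days. Your yield is the same whatever brought the cells to the node or kept them there.

Use the cell doses and tissue preparation you intend for the sort. On day 4, process each animal's nodes separately, stain a known fraction and add counting beads. Gate on live responders and exclude the transferred Tregs. Multiply responder events by beads added over beads acquired, then scale up to the whole suspension.

Multiply a count from the low end of your range by your sorter's usual recovery. Divide the number of cells needed for RNA by that figure, round up, and pool that many mice.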